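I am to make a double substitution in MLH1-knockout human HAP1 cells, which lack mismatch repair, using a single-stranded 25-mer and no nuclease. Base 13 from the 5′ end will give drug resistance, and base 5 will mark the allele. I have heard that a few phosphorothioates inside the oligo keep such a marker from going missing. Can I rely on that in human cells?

In repair-deficient mouse embryonic stem cells, internal cutting of the oligo leaves only about a tenth of selected colonies with that marker, even with the end capped. Phosphorothioates at linkages 5–6, 6–7 and 7–8, with a locked nucleic acid at base 13, give about nine tenths. HAP1 may behave differently, so I'll transfect oligos with and without those linkages, count resistant colonies per cell plated and sequence about 20 of each. I'll stay with plain if it keeps the marker, and switch if protection clearly raises retention and supplies enough double mutants.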